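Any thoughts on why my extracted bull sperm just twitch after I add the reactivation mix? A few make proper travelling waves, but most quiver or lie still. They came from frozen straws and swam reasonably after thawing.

My best bet is damage from freezing, compounded by extraction. The few good swimmers suggest your mix basically works. In order, I'd try these:

1. Select healthy cells on a 45/90% Percoll gradient and wash them, which also removes extender that interferes with extraction.
2. Compare 0.05% and 0.1% Triton for 30 and 60 seconds, with fresh 1 mM DTT. Use the mildest treatment that stops all movement without ATP.
3. Add 10 to 50 µM cAMP to a twitching sample. Recovery within minutes points to insufficient phosphorylation, and this is your quickest test.
4. Use fresh 1 mM ATP with 2 mM magnesium and 0.5 mM EGTA, at pH 7.8 on a warm stage.

If twitching persists, run fresh semen alongside to see whether the straws are responsible.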